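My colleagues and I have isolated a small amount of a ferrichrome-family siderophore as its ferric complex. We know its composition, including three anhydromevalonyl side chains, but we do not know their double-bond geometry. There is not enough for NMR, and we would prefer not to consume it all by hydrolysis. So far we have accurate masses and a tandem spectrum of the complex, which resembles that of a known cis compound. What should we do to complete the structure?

Calling it cis from that resemblance could put the wrong isomer in your paper, since ferric complexes of either geometry fragment similarly. The informative spectrum is that of the protonated, metal-free molecule.

First, release the ligand from a fraction of your stock, because the procedure may not scale down well from milligrams. Incubate the aqueous complex with an excess of 8-hydroxyquinoline for 30 minutes at 60 °C. Perform five chloroform extractions, then desalt the remaining water phase on C18.

Second, verify by positive electrospray infusion that the molecule is 52.91 Da lighter. Isolate its [M+H]⁺ ion and leave any metal adducts aside.

Third, activate it in an ion trap at a normalized collision energy near 35%, and vary that setting to see whether the pattern persists.

Fourth, calculate neutral losses from the precursor, as these withstand calibration drift better than absolute masses do. Trans geometry gives many fragments, with a major loss of 130.074 Da. This is an internal hydroxyornithine residue departing while all three acyl groups remain. Loss of acylhydroxyornithine (242.13 Da) should accompany it, along with weaker losses of the neighboring ring residue combined with an acyl group or acylhydroxyornithine. Cis geometry gives few fragments, chiefly from shedding one, two and three acyl groups of 112.052 Da each.

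Fifth, examine the nominal 130 Da loss closely, ideally at a resolving power around 100,000. Cis compounds can show a small loss of acyl plus water at 130.063 Da. If true hydroxyornithine loss makes you suspect an ester-linked structure, keep an aliquot at pH 12 for an hour. Survival argues against esters.

Finally, state that the assignment comes from MS/MS. The evidence for the rule is limited, its mechanism is unknown, and it has not been tested on mixed cis/trans molecules or other siderophore families. A pattern between the two calls for standards.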